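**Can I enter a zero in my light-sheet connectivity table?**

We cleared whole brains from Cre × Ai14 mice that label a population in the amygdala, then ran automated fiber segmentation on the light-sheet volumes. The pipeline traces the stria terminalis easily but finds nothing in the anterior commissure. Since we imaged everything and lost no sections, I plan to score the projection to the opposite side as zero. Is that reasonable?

**Best answer:** Score it as "not detected." Imaging everything cannot recover axons that carry too little label. A reporter can light up a packed tract like the stria yet miss scattered fibers entirely, and bilateral labeling disguises incoming branches as local ones. How often this happens is unknown, so test your line. Inject a strongly expressing Cre-dependent GFP AAV into one amygdala, including large injections, and allow three to four weeks. Then inspect the opposite amygdala and its surroundings along with the commissure, because you may find branches without ever seeing them cross.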